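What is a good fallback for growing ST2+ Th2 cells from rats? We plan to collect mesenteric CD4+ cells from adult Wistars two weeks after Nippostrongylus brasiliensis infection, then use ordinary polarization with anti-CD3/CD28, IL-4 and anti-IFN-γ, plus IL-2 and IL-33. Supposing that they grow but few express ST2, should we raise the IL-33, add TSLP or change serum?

Best answer: All three options keep a priming stimulus on cells that the animal has primed for you. When a step is carried over from an earlier stage of development, it may itself be the obstacle, and further supplements would never reveal that.

My suspect is anti-CD3/CD28. In cells from mice with Heligmosomoides polygyrus, it lowers ST2+ numbers and percentages despite IL-33, though no one knows how. Rats may differ, but you could waste several preparations on titrations.

Try subtraction first. Borrow the mouse conditions of five days in uncoated wells with 100 U/mL IL-2 and 25 ng/mL IL-33, using cytokines active on rat cells. Skip IL-4 and anti-IFN-γ. Run matched wells with anti-CD3/CD28 and count GATA3+ST2+FOXP3− cells, which should be more plentiful without it if I'm right. Only then try TSLP, together with IL-25 at 25 ng/mL each, since mouse cultures gain nothing from TSLP alone.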